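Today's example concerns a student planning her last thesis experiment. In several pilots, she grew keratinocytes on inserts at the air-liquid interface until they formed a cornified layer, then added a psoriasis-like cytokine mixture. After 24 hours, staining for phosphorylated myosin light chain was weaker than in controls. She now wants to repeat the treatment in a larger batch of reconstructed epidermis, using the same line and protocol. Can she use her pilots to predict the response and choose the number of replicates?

Yes, she can. Think about when a forecast like this goes wrong. Keratinocytes in a monolayer respond to these cytokines with more myosin phosphorylation, even on a soft gel, while stratified epidermis can respond with less. Someone who pilots in a single layer and then moves into tissue may get the very direction wrong.

Now look at how her pilots were grown. They were exposed to air and had cornified, so they were already stratified epidermis. The larger batch has the same architecture, cells, stimulus and timing. Her own measurements are the best guide available, and she should predict another decrease.

The planning is therefore routine. For each independent pilot, she subtracts background from the mean epidermal intensity and divides the treated value by its control. She uses the size and spread of those effects in an ordinary power calculation, leaving some margin because pilot estimates are imprecise. She counts independent cultures as replicates, averaging the microscope fields within each, and runs the experiment as intended.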